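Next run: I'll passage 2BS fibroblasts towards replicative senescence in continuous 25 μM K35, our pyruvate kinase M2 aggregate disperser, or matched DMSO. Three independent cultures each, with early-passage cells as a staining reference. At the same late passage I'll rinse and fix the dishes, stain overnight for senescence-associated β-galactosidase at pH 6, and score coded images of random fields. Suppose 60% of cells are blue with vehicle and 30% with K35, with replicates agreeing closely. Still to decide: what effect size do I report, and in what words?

The blue product reports lysosomal β-galactosidase activity, so I first ask whether K35 could suppress colour without affecting senescence. Direct enzyme inhibition seems unlikely after rinsing, fixation and overnight incubation in drug-free buffer, and pH 6 is set by that buffer. Crowding can also turn cells blue, but it would take a marked density mismatch to explain a twofold gap, and I would see that in the images.

Could K35 simply kill senescent cells? Starting with 60 blue and 40 unstained cells, I would need to lose about 43 blue ones, roughly 70%, to reach 30%. Gradual loss over many passages could be inconspicuous, but nothing here points to it. It would also be a mechanism for the lower fraction, which would still be correctly measured. It matters only if I claim that individual cells were protected or rejuvenated.

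I would report a 30 percentage point decrease, equivalent to a 50% relative reduction: "Continuous 25 μM K35 reduced the proportion of SA-β-gal-positive 2BS cells at passage N from 60% to 30% compared with DMSO (three independent cultures per condition), consistent with a lower senescent cell burden." I would add the confidence interval calculated across cultures.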